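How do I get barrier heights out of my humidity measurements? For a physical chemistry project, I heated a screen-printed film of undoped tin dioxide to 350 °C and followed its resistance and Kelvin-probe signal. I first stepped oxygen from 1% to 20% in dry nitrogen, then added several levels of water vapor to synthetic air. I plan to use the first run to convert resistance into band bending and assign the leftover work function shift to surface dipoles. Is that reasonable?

Yes, that is the standard treatment, and it suits your sample. The material to be wary of is flame-made, undoped γ-WO3, whose dry oxygen sweep can give a non-monotonic curve with no usable slope, possibly because molecular oxygen alters surface dipoles. You have hot tin dioxide, the classical case in which adsorbed oxygen traps electrons and raises resistance and work function together.

Convert the probe voltage to work function φ using your instrument's sign convention. Regress ln R on φ for the settled dry points, inspecting the residuals as you would for any calibration, and call the slope b.

At each humidity, the band-bending change is qΔVs = ln(R_humid/R_dry)/b, where R_dry is measured in dry synthetic air. The dipole term is then Δχ = (φ_humid − φ_dry) − qΔVs, assuming an unchanged bulk. Keep the temperature and oxygen level steady as you add water, and include the uncertainty in b in your error bars. Label the results as changes in barrier height, since this procedure does not give absolute heights.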